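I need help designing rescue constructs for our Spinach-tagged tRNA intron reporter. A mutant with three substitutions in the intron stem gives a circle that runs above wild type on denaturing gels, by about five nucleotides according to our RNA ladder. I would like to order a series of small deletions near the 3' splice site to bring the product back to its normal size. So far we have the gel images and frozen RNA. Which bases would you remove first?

Deletions chosen from this gel could shorten a circle that is already the right size. Urea does not always unfold small circles, so your substitutions may have slowed this one through shape or modification. A linear ladder cannot establish that it gained five nucleotides.

Hold the order. Make cDNA from both frozen samples, amplify across the junctions with divergent primers, and compare the sequences with each precursor. Design a boundary correction only if you find a changed boundary. If the junctions are identical, you have no evidence of extra bases to remove.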